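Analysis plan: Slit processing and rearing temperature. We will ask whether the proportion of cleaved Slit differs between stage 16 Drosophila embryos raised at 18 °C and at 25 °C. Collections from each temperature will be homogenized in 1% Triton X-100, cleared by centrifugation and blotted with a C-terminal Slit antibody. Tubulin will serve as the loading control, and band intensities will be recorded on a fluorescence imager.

An absent C-terminal band will not be scored as zero cleavage, because extraction may miss it. Labs differ, without known cause, between seeing it near 80 kDa untreated and near 40 kDa after collagenase, so we will check locally.

We will first examine both positions and probe for the roughly 150 kDa N-terminal fragment. If neither C-terminal band appears, we will blot dissociation medium and hot SDS pellet extracts, then test matrix retention using dissociated cells with and without collagenase. We will compare fragment/(fragment + full-length) between temperatures only if both forms are recovered and detected comparably.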